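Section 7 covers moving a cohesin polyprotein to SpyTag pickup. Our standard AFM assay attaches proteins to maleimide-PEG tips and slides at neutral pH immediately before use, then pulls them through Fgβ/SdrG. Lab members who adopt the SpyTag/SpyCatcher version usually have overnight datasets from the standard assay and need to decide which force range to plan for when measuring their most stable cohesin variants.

Anchor strength depends on loading history. Repeated reversible pulls probably strengthen maleimide-thiol adducts by hydrolyzing their rings, whereas covalent tethers are pulled once, ring-closed.

1. Plan for lower peak forces on your usual cantilevers, because the anchors are now unconditioned.
2. Run a pilot, because evidence is limited and the drop has no standard size.
3. Keep SdrG for the toughest variants, because it allows conditioning.
4. If trying alkaline pre-hydrolysis, treat both ends, because either can fail. Check folding and forces against untreated controls, since this remedy needs validation.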